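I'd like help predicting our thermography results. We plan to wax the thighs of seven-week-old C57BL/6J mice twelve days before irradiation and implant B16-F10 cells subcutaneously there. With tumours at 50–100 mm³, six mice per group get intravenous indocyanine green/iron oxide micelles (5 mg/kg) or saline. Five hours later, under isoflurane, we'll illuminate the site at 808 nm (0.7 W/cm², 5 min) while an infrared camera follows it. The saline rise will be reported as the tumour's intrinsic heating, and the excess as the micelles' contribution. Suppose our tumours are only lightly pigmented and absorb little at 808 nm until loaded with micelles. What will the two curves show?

The beam crosses the skin before reaching the tumour, and the infrared camera sees only the skin surface, so the state of that skin matters. In C57BL/6J mice, resting skin is pink, because pigment production is confined largely to growing hair follicles. At seven weeks the follicles are mostly resting, and waxing drives them into synchronous growth. Twelve days later they are in full anagen, with densely melanised bulbs, grey-black skin and dark hair beginning to emerge.

Melanin absorbs appreciably at 808 nm. The exposure delivers 210 J/cm², and absorption of just 10 to 20% would deposit about 0.07 to 0.14 W/cm², enough for a rough surface rise of 5 to 15°C. Pale skin over a weakly absorbing tumour would warm by only a few degrees. The skin is therefore likely to dominate the saline response. It also intercepts light that would otherwise reach the micelles, and shaving would not remove the pigment below the surface.

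The saline curve should consequently climb substantially over the first minute or two and then bend towards a plateau, plausibly in the 40s °C, despite the pale tumour. The micelle curve should rise faster and finish higher, by an amount that depends on delivery, but on top of this large background. Reporting the saline rise as intrinsic tumour heating would be wrong, since it would mostly come from pigmented follicles. The excess still estimates the micelles' added surface heating under that skin, but probably understates what they would produce beneath unpigmented skin.

The better plan is to omit the early waxing, clip for implantation, and clip or use depilatory cream a day or two before irradiation, confirming that the skin is pink. If the schedule must stay, irradiating an identically waxed, tumour-free thigh will estimate the skin's contribution.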